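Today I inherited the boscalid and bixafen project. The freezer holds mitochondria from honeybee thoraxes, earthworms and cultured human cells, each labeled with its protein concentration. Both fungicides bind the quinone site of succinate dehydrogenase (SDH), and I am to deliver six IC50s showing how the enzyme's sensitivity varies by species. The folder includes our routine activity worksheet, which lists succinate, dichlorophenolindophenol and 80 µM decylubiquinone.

The decylubiquinone on that worksheet catches my eye. It competes with both fungicides, so it could inflate my IC50s by a different factor in each species. I will rely on the membranes' own quinone and read succinate:cytochrome c reductase.

First I must dilute the three preparations to similar uninhibited SDH activity, whatever the protein labels say. My buffer will be 25 mM phosphate, pH 7.4, containing 0.1 mM EDTA, 1 mM cyanide and 3 µM rotenone. I will preincubate with 10 mM succinate, then fungicide at constant DMSO, and start with 40 µM oxidized cytochrome c. After subtracting malonate blanks from the 550 nm slopes, I can fit the fraction of vehicle activity against dose.

That signal also passes through complex III, so all six curves need a partner run on 20 mM glycerol-3-phosphate, still without added quinone. A gap of tenfold or more would satisfy me that SDH is responsible. Bixafen in bees may come close on both substrates. If so, I will assay glycerol-3-phosphate dehydrogenase and complex III separately and note that both complexes may contribute.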